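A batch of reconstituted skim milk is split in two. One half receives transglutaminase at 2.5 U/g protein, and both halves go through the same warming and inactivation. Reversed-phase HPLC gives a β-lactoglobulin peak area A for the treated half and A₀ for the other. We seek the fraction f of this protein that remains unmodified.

The detector sums everything eluting together. With response factor k and starting concentration c, the control gives A₀ = kc. Treatment leaves monomer fc and adds an interfering area X, probably from cross-linked products, although these remain unidentified. Hence A = kfc + X, and

A/A₀ = f + X/A₀.

The ratio therefore overstates f, and can equal or exceed one despite real loss. One equation cannot fix two unknowns, so another separation principle is required. Resolve monomers from polymers by non-reducing SDS-PAGE, calibrate the band intensities, and estimate f as the treated monomer amount over the control amount.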